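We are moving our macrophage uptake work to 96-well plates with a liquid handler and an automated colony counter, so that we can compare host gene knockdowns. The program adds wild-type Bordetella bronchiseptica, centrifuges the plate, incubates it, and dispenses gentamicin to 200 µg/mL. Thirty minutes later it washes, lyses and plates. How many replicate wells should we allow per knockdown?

Reprogram the dispenser for a starting dose of 1 mg/mL and delete the centrifugation before you decide on replicates. Extra wells cannot average away bacteria that remain alive outside the cells. A well given a million bacteria may yield only a hundred from inside, so extracellular survival of just 0.01% would match your whole signal. A plate washer leaves attached bacteria behind.

That concentration has little validation beyond one strain background and cell line. To establish yours, fill macrophage-free wells with medium and the complete inoculum, and apply 0.25, 0.5, 1 and 2 mg/mL for half an hour at 37 °C. Pellet and wash the bacteria, then spread each entire sample, because a small robotic spot can miss rare survivors. Adopt the smallest dose that is reliably colony-free.

Spinning hastens necrosis with cytotoxic strains, exposing engulfed bacteria to the antibiotic. Allow an hour of unforced contact at roughly 100 bacteria per cell instead. Have the robot sample medium for lactate dehydrogenase before lysis, and lower the inoculum if readings exceed uninfected wells. Then estimate replication from the variability of the revised assay.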